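Dear student,

A mass spectrometrist who detects chlorine through its reaction with lead-containing ions would naturally assume that losing those ions costs a proportionate amount of signal. Yet phosphorus depletes them more than it lowers the chlorine response, probably because the resulting ions still react. Correcting for the loss reports too much chlorine.

A cell biologist may likewise trust the total amount of the enzyme GSK3β as a benchmark for its phosphorylated form. But an inhibitor, CHIR99021, can shrink the total, suggesting a gain in phosphorylated protein where there is none. Each has trusted a benchmark that the experiment itself alters.

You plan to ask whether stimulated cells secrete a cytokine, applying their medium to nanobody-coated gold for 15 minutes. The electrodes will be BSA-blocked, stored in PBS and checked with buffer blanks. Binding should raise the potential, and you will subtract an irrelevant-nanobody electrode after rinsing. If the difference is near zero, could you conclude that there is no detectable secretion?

Your benchmark is bathed in the sample too, so zero could mean either that nothing moved or that both electrodes did. Proteins in the medium may be to your control what phosphorus is to the lead ions, or the inhibitor to total enzyme, though the chemistry is unrelated. A rising control would cancel a rising sensor, and you would call secreting cells silent.

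Nanobody controls can rise like this even after BSA blocking, and even when the protein rinses away. We don't know why, and your blanks cannot reveal it. Replace plain storage with a night at 4 °C in 10 nM lysozyme in 1× PBS, for all electrodes. This suppresses the shift while sparing binding, although the evidence is narrow and complex samples sometimes still move controls. Before trusting a negative, plot each electrode separately and confirm that cytokine-free medium leaves the control flat, while spiked medium moves only the sensor.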